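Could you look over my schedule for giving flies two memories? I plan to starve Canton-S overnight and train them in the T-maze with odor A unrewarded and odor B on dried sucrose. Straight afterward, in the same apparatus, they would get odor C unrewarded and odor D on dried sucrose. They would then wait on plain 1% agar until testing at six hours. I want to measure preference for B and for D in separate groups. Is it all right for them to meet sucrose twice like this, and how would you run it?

Yes, run both sessions in the maze. A further encounter with sucrose causes trouble when hungry, trained Canton-S flies get it by itself in an odor-free agar vial like those they are housed in. That reduces learned approach, and flies carrying two odor-sucrose memories lose performance on both. Your second helping comes with an odor, in the training tubes, directly after the first session, and your holding vials contain no sugar. The maze is suitable for that kind of back-to-back training.

1. Starve the flies for 16–20 hours with access to moisture, so that they are motivated to feed. Keep the behavior room at 23°C and 60% humidity.

2. Prepare training tubes lined with dried-sucrose filter paper, and matching tubes lined with plain paper.

3. Present A with plain paper and B with sucrose, using your normal exposure times and clean-air interval. Continue directly to C with plain paper and D with sucrose.

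4. Train partner groups with the assignments reversed, so that A and C are rewarded. This lets you cancel innate odor preferences. Also alternate which pair is taught first, so that odor identity is not tied to training order.

5. Transfer the flies to your plain agar vials and leave them there until six hours after training.

6. Give some groups a choice between A and B, and separate groups a choice between C and D. Test each group once and count both arms.

7. Take the number choosing the rewarded odor, subtract the number choosing the other, and divide by the total. Average each group with its reversed partner to make one replicate. Aim for ten replicates for each odor pair.

A mean reliably above zero shows learned approach for that pair, and you can read the two scores in the ordinary way. Go ahead with the schedule you have written.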